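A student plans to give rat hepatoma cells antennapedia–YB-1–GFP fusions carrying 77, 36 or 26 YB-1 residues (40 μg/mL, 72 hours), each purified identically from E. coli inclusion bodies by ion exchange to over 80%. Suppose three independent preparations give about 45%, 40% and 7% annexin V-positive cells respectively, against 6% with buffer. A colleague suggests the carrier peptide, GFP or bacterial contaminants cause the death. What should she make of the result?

Your colleague's suggestion is reasonable in principle. Antennapedia peptides can disturb membranes, and an 80% pure preparation could bring up to roughly 10 μg/mL of bacterial protein, plus endotoxin, into a three-day incubation. But the 26-residue fusion already tests this. It has the same carrier and GFP, goes through the same purification, and gives 7% annexin V-positive cells against 6% with buffer. Being the smallest, it also supplies slightly more carrier and GFP molecules at equal mass. The shared components therefore account for about one percentage point, whereas you need to explain 34 to 39.

Could the longer constructs bring along a contaminant that the shortest lacks? Different inserts can shift elution from an ion exchanger, so it is possible. However, that contaminant would have to reach strongly lethal levels with both longer proteins and be practically absent from the third, across three independent preparations. That is unlikely when the 36- and 26-residue fusions differ in length by only ten residues in roughly 300.

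I would read the death as dependent on the YB-1 sequence in the 77- and 36-residue fusions, with the carrier, GFP and bacterial contaminants being poor explanations. The 36-residue fragment retains most of the activity, and the 26-residue fusion is essentially inactive at this dose. I wouldn't make much of 45% versus 40%. The result is consistent with apoptosis, although annexin V alone also labels cells whose membranes have ruptured.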